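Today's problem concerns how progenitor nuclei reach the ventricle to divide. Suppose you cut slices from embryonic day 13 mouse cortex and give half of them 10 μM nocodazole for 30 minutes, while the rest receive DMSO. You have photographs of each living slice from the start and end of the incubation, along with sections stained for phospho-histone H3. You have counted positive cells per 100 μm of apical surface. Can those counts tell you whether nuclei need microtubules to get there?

Look first at your denominator. Microtubules keep progenitors tall and narrow. Take them away and the wall thins, the endfeet widen, and the apical surface lengthens, roughly 1.2 to 1.3 times. The same mitotic cells now lie along a longer line. You can lose about a fifth of your density without stopping a single nucleus.

So get out those photographs. First, trace the apical surface of each slice between the same two landmarks at both times, following the curve in the direction you sectioned. Divide the final length by the starting length. A counting window of fixed width would never show you this change.

Second, divide each treated ratio by the DMSO ratio. Call that s. If you had only fixed tissue, you would divide treated by control length between matched landmarks in littermates.

Third, and this is the step that matters most, multiply. For each treated slice, corrected density equals s × 100 × count / traced length in μm. Counting every apical mitosis between matched landmarks does the same job.

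Fourth, confirm the spreading another way, through wall thickness or ZO-1 outlines viewed en face. Endfoot area also tells you about spreading perpendicular to your section. If mean area grows by about s squared, expansion is equal in both directions, and sections of fixed thickness need s squared as the multiplier. That could reverse your conclusion.

Fifth, report raw density, s, and corrected density, carrying the error in s into your comparison.

Now you may interpret what remains. A deficit would fit impaired apical migration, but nocodazole can also hold cells in mitosis, so measuring blocked arrivals takes live tracking.

Laboratories have had mixed results on this expansion, so use your own measurement. If your surface keeps its size, no correction is needed.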